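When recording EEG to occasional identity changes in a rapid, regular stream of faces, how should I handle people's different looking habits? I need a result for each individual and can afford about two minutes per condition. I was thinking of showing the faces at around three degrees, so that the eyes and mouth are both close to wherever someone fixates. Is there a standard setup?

A quick run with that display would make many normal observers look poor at distinguishing faces. Shrinking to 3° sharply reduces the identity response, possibly because fine detail is hard to extract in one glance, and it does not evidently remove fixation differences. Across five positions, expect only around a seventh of adults to reach significance at all of them.

Use a height of 6.7° or more, where individual detection flattens out. Handle looking habits by testing each eye, just below the nasion, the nose and the mouth. If you must choose one, take the point below the nasion, though its edge is unproven and worth piloting.

Let the group spectrum determine your oddball harmonics, minus base-rate multiples. Sum their segments per person and condition over pooled occipitotemporal electrodes. Require z = (target − noise mean)/noise SD to exceed 1.64, using about 20 nearby bins without the immediate neighbors and two extremes. Retest anyone who misses at other positions, however strong their base response looks.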